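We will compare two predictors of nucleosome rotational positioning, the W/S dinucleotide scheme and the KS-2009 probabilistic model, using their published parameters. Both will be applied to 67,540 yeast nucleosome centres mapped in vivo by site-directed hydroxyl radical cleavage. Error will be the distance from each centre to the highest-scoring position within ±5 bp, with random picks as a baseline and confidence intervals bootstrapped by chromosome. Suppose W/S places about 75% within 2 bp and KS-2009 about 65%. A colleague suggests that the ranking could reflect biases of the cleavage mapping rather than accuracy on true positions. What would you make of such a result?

My reference point is chance: five of the eleven candidate positions lie within 2 bp, so random picks score about 45%. Both models are well above that, and their gap amounts to roughly 6,750 nucleosomes.

Could cleavage bias produce that gap? The radicals are generated by a reagent tethered near the dyad, and local sequence preferences could shift some called centres by a base or two. But both predictors sum signals over most of the 147 bp, so a few bases near the cut contribute little to either score. To reverse the ranking, the errors would have to favour W/S over KS-2009 at a net tenth of all sites, despite the 2 bp tolerance. Since both models rely heavily on the same 10 bp dinucleotide periodicity, I find that unlikely. Random mapping error would mostly pull both towards chance.

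I also consider that confidently mapped nucleosomes may have unusually strong sequence signals. That could flatter both percentages, but gives little reason to expect a reversal.

Provided the interval on the paired difference excludes zero, I would accept that W/S predicts rotational positioning better for these yeast nucleosomes, with mapping bias an unlikely explanation. The result would not address occupancy or translational positioning.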